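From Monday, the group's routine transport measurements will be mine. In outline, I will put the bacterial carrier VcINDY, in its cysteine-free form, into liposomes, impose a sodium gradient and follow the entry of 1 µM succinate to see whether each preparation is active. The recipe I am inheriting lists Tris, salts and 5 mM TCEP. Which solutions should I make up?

I need to change one ingredient. Cysteine-free VcINDY takes up no succinate in this assay when TCEP is at 5 mM, so copying the recipe would have me rejecting good preparations. Transport is fully retained without TCEP, with only 0.5 mM, or with β-mercaptoethanol anywhere from 0.5 to 5 mM. Those reductant doses can also lift the rate, which means I must pick one condition and stay with it. Having no cysteines to keep reduced, I will make every solution without TCEP, starting with the purification buffers.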